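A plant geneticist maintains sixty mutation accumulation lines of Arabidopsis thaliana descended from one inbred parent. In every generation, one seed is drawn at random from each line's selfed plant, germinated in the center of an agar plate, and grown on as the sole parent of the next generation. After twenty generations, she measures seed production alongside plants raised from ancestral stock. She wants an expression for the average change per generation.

Let candidate founder i have genetic value zᵢ and sampling probability pᵢ. The expected founder value is Σpᵢzᵢ, which equals the mean of n candidates when every pᵢ = 1/n. Touching one region of a microbial colony makes those probabilities unequal and linked to growth traits, which is why whole colonies need mixing. Here, one random seed founds every generation, so pᵢ = 1/n already holds and resuspension has no role. If each generation adds a mean change d, then t generations add td. The usual estimate follows: d = (mean of lines − ancestral mean)/20.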